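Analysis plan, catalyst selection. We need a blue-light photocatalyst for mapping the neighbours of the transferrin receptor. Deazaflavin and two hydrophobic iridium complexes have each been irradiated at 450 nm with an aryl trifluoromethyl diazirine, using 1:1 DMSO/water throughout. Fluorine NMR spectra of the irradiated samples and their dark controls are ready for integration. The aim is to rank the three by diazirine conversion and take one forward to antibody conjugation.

Each conversion reflects both how fast a catalyst works and how long it survives. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone and consequently decomposes faster, so the existing spectra probably understate its activity. Before ranking, we will repeat its reaction in 980 µL of phosphate-buffered saline, adding 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO. This leaves only 2% DMSO. The iridium complexes will stay in the mixture that dissolves them. We will report each result with its solvent and judge deazaflavin on its performance in buffer.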